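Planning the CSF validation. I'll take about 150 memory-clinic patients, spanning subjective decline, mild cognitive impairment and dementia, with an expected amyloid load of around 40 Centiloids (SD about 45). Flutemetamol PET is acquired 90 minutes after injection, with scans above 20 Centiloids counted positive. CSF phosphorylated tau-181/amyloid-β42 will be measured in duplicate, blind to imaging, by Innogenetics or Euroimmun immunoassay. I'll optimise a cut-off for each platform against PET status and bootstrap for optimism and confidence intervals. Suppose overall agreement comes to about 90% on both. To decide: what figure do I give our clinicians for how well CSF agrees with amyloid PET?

CSF amyloid-β42 falls as plaques accumulate and phosphorylated tau-181 rises, so their ratio tracks the fibrillar amyloid that flutemetamol binds. Both measures are continuous, and disagreements cluster near the cut-offs. Percentage agreement therefore depends partly on who is tested.

Could this sample flatter the figure? It would if it contained only clear dementia cases and healthy volunteers. Here it spans the clinic's own range, and a mean of 40 Centiloids with an SD of 45 puts plenty of patients on both sides of 20, including borderline ones. Roughly 55–65% should be PET positive, so 90% is well beyond what calling everyone positive would achieve. Choosing the cut-off in the same patients adds some optimism, but for a single threshold that is probably only a point or two, and the bootstrap corrects for it. CSF measurement is blind, and each platform has its own cut-off.

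I will tell clinicians that the CSF ratio agrees with amyloid PET in about 90% of our memory-clinic patients, quoting the optimism-corrected value for each platform. The 95% interval will be roughly 84–94% if all 150 are measured on a platform, or about 81–95% if each platform covers half. Alongside it I will list the cut-off and the agreement in PET-positive and PET-negative patients separately. In practice, about nine patients in ten will get the same amyloid classification from lumbar puncture as from a scan.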